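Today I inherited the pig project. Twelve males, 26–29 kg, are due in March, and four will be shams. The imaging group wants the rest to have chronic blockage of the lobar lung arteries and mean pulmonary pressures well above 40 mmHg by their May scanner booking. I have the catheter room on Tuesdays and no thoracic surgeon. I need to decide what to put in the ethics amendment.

Whatever I inject has to stop in big vessels and remain there. Their own clot would lyse, while beads would run too far out. Chopped suture is tempting, but I cannot count on quantity to make up for length. I will specify sterile size 0 silk in 15 cm strands, which probably snarl together and become coated with fibrin. Nothing else is needed, including surgery.

Three consecutive Tuesdays cover it: left side, right side with the cranial lobe left open, then left. I will cut 30 strands per pig per visit and expect to use at least half. Each gets its own forceful 10 mL saline flush down a long 6 Fr sheath, with pressure recorded throughout, on room air at normocapnia.

My cutoffs for mean pulmonary pressure will be 40, then 45, then 50 mmHg. Declining output, a systemic mean under 60 or total occlusion ends a session regardless.

Scans go four weeks after the final visit, when pressure should be around 50. This rests on little evidence, so I will check angiograms and declare possible deaths from acute right ventricular failure.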